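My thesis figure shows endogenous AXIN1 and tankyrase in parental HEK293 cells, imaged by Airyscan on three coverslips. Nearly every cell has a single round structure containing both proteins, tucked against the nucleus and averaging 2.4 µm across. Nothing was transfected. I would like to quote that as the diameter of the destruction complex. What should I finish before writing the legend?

Co-stain for E1B-55k, and score everything overlapping its hole-filled 3D mask separately. This adenoviral protein, resident in HEK293, packs endogenous AXIN1, tankyrase, APC and DVL2 into typically one 1–4 µm perinuclear aggregate. Your diameter may therefore describe an artificial body, even without transfection. Not every lab sees these clearly, and location is not proof, so let the stain decide. Then test whether the structures disperse with two independent E1B-55k siRNAs versus a control, confirming knockdown by blot near 72 hours. Quote a size only after checking WNT-competent cells that lack E1B-55k.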